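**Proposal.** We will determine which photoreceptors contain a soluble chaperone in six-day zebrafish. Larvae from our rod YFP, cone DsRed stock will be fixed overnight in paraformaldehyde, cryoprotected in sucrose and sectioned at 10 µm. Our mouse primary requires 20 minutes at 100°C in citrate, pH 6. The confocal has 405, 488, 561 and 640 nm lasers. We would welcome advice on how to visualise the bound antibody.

**Review.** Your tissue carries signals of its own into a treatment that looks certain to destroy them. Abundant or tightly held features often come through such treatments. In splicing research, the exon junction complex stays clamped on RNA in a detergent that strips away looser partners.

If your reporters similarly outlast the heat, YFP will read as a 488 dye and DsRed as a 555 dye. You could assign the chaperone to either cell type on reporter light alone.

Both proteins can survive boiling citrate, and even lithium borohydride, in fixed larval retina, although the boil can quench GFP. This is unexplained and not every laboratory sees it. Please image unstained sections before and after retrieval at your staining exposure, alongside a treated non-transgenic sibling. Specify a far-red secondary and a no-primary control from the reporter stock, and keep both reporter channels as cell markers unless they fall to background.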